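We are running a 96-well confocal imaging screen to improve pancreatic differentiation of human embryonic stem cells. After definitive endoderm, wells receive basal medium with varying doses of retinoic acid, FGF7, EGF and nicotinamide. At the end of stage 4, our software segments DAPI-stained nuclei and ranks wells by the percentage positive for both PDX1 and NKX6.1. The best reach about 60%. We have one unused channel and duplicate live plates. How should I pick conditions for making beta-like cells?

Give the free channel to CDX2. None of your wells receives a BMP inhibitor, so your ranking may reward nuclei that carry both pancreatic markers alongside an intestinal program. Such wells can make very few beta-like cells.

Set thresholds on definitive endoderm wells, then classify each nucleus for all three markers. For every well, divide the triple-positive count by the PDX1+/NKX6.1+ count. Avoid mean CDX2 intensity per well, which would penalize productive cultures whose CDX2 lies in NKX6.1-negative neighbors. Shortlist wells with plentiful progenitors and a small ratio. There is no established cutoff, so calibrate yours against later yield.

If overlap is widespread, rescreen with 50 ng/mL Noggin across stages 2–4, checking that progenitor numbers hold up. This remedy has been tested in few lines. Do not assume a stage 2 LDN193189 pulse is equivalent, because it can clean up the images while leaving endocrine differentiation unimproved.

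Finally, induce live duplicates of your hits beside your starting recipe. Image NEUROD1 and NKX2.2 after roughly three days, and select winners by subsequent C-peptide/NKX6.1 co-staining.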